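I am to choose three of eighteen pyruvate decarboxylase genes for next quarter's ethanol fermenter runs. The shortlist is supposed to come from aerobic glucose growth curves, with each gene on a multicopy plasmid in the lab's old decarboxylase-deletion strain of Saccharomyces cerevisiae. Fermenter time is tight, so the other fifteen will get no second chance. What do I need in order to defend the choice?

First I must find out whether this strain can tell a good enzyme from a poor one. I'll grow replicates with empty vector, native PDC1 and a known weak but functional decarboxylase beside the wild-type parent, all in the screening medium.

The parent is essential. An inherited deletion host can hold even native rescue to about a third of the wild-type rate, and enzymes some 30-fold apart in activity then grow alike. With PDC1 as my only benchmark, I could send three feeble enzymes to the fermenters.

If PDC1 restores most of the parent's rate (around 70% can do) and clearly beats the weak enzyme, I'll screen by growth. A borderline result means confirming the order with activity assays. If the two rescues match, I'll rank all eighteen by activity in cell extracts. Remaking the deletions in a healthy parent and rechecking is worthwhile only if rescue is far below wild type and we still need a growth ranking.

Even a good host links growth to activity only loosely, so I'll measure the finalists' activity and ethanol output before booking any vessels.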